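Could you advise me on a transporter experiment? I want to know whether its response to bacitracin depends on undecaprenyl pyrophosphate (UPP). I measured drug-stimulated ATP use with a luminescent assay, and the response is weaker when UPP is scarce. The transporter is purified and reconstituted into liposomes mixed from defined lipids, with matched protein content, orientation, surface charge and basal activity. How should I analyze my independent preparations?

Most people would compare the responses directly, and here that is right. A weaker signal can mislead when cells overproduce a target-consuming enzyme, which may disturb a whole pathway despite normal growth. That calls for a drug-specific shift in the half-maximal dose, although results vary between labs. Your defined liposomes have no pathway to disturb. Subtract each zero-drug reading and report the difference between UPP levels with a confidence interval, checking that it holds across preparations. A consistent drop supports UPP dependence, without proving direct binding.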